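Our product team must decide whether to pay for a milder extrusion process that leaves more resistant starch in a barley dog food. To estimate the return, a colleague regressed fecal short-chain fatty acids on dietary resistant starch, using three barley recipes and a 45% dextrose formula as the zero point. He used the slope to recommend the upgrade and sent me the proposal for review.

Most people would fit all four diets, as he did. But that much dextrose can cause diarrhea, probably osmotic, which lowers fatty acids, raises pH and shifts bacteria. One sick group could create the entire slope. Results vary across labs, so I asked him to check stool scores first, report any diarrhea and refit with tolerated diets only. At low levels, even quadrupled resistant starch may buy almost no change in total acids or microbiota. If the slope disappears, these data don't justify the upgrade, though larger doses might work.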